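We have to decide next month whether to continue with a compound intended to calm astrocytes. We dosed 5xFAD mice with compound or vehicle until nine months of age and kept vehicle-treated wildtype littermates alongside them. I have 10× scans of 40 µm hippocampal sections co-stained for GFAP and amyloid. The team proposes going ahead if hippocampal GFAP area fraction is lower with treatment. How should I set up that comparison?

A lower area fraction cannot settle this decision. It combines GFAP-rich clusters at plaques with the tissue between them, where astrocytes may lose GFAP. Untreated transgenics can therefore score below wildtypes while having marked focal gliosis, and a compound that deepened the loss would look beneficial. Base the decision on clustered and total coverage together, region by region.

1. Code the slides and choose seven or eight matched sections per mouse. Trace the entire hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.
2. Convert the calibrated GFAP channel to 8-bit, use the same threshold throughout, and record positive area within each tracing.
3. Pass those very masks through Analyze Particles in ImageJ. Begin with 1400–Infinity µm², circularity 0–1 and Show: Masks. Leave out watershed, which splits clusters, and hole filling, which inflates them.
4. Overlay a few results on the scans. Most solitary astrocytes should vanish while visible clusters remain. Freeze the settings before decoding, and measure retained area inside the original tracings.
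5. For every animal and region, compute total coverage = 100 × Σ positive area / Σ region area, and clustered coverage = 100 × Σ retained area / Σ region area.
6. Compare vehicle transgenics with wildtypes, then compound with vehicle, allowing for litter and multiple testing. Present both measures for every region.
7. Verify that clusters surround amyloid. If treatment alters plaque load, also divide clustered coverage by plaque load in the transgenics. Show both components, because a changed denominator alone can move the ratio.

Reduced clustered coverage supports less focal gliosis, although fewer plaques could explain it. A drop confined to total coverage does not support that claim.

Evidence for below-wildtype totals is limited, and most laboratories see an increase. Use your vehicle groups to learn which applies, and confirm that slightly different thresholds and cutoffs lead to the same decision.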